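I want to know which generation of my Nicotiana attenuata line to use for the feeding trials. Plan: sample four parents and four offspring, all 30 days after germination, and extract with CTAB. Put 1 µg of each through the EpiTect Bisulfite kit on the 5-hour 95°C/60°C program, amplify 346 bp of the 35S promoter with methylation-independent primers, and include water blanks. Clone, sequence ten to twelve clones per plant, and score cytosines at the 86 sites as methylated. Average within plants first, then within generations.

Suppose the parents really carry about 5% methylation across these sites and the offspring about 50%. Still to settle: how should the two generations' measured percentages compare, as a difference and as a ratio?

The main thing to size up is incomplete conversion, since every unmethylated cytosine that survives is scored as methylated, and water blanks won't show it. Your 1 µg contains roughly a nanomole of cytosine or less, against hundreds of micromoles of bisulfite, so the reagent won't run out. Five hours with repeated denaturation normally converts about 99% or more in reasonably clean CTAB DNA.

With 1% left unconverted, the parents would read 5 + 0.01 × 95, or about 6%, and the offspring 50.5%. The difference barely moves, while the ratio falls from 10 to 8.5. Even 2% failure gives about 7% and 51%. Halving the ratio would take roughly 6% failure, which is unlikely with this program and would still leave the generations far apart.

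The competing reaction is strand breakage, which could leave so few templates that your clones are copies of the same molecule. However, 1 µg is roughly 400,000 haploid genomes. Even if only 1% of the 346 bp targets survive, thousands remain, and using a tenth of the eluate still supplies hundreds for your ten to twelve clones.

Expect about 5 to 6% in the parents and about 50% in the offspring, a difference of roughly 45 percentage points and a ratio of about eight to ten. The difference is the steadier figure, because the ratio has a small denominator. The plan is sound, and if the feeding trials need an active transgene, the parental generation is the better choice.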